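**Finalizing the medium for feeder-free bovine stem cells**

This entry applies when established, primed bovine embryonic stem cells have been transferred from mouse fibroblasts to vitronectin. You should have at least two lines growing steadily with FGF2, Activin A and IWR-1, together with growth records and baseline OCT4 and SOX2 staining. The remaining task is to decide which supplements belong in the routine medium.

1. Hold FGF2 and Activin A at 20 ng/mL each. Cells die without the first and differentiate without the second.
2. Culture each line with and without 2.5 µM IWR-1. It appears to counter WNT from feeders, so copying the old recipe may preserve an unnecessary ingredient.
3. Duplicate both conditions with 3 µM CHIR99021. Deliberate WNT activation tests whether the cells still respond and the inhibitor still works.
4. Omit IWR-1 from a feeder culture too, because this provides a positive control for marker loss.
5. Assess growth, OCT4 and SOX2 after four to five passages, allowing time for decline. On vitronectin, only CHIR99021 alone should eliminate the markers, indicating that basal WNT is too low to disrupt the cells.
6. Check each line individually, since experience across labs is mixed. If markers disappear with neither compound, retain IWR-1 and look for residual feeders or endogenous WNT.
7. Verify karyotype, differentiation and stability beyond 30 passages before permanent omission, because existing evidence is short term. Continue using IWR-1 for derivation and on feeders.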